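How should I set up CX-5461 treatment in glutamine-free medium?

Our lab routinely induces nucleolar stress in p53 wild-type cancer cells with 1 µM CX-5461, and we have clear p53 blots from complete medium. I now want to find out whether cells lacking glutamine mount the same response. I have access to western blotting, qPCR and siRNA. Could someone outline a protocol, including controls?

Begin by finding a dose that works in the deprived medium. Your usual 1 µM can leave both pre-rRNA and p53 unchanged there, which is easily misread as broken signalling. The reason is unknown, but uL5 and uL18, which relay the stress to MDM2, are still being synthesised. About 10 µM can recover both responses.

1. Grow cells for about 16 hours with either 4 mM glutamine or none. Keep glucose, serum and the other amino acids, since total starvation can prevent p53 induction even when pre-rRNA falls.

2. Treat each set for 8 hours with vehicle, 1 µM and 10 µM, plus intermediate doses if you can. If you can afford only one dose without glutamine, use 10 µM. Do not refeed before harvest, as returning glutamine can induce p53.

3. Blot for p53 and run RT-qPCR against the 5′ external transcribed spacer of pre-rRNA. Divide each value by that medium's vehicle value. Select the lowest dose that lowers pre-rRNA and raises p53.

4. If both stay flat, suspect the dose. If pre-rRNA alone falls, examine later steps. Include an MDM2 inhibitor, which should raise p53 even without glutamine.

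5. Confirm inhibition by labelling nascent RNA, because abundance depends on lifetime as well as synthesis. To measure lifetime, add 20 µM actinomycin D, sample over an hour, and plot ln(abundance) against time. A slope of −k gives a half-life of ln(2)/k.

6. Establish why p53 rose, since CX-5461 also targets topoisomerase II. Measure γH2AX, see whether uL5/uL18 knockdown abolishes induction, and compare BMH-21 after giving it its own titration.

Support for the 10 µM figure is narrow and comes from cultured colorectal cells. Repeat the titration if you change line or drug or move to dialysed serum, and do not assume that it carries over to animals.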